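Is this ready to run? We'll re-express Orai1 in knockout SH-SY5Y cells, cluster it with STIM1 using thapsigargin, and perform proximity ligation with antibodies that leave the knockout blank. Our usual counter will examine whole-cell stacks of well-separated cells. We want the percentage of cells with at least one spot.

Most people would ask about antibody specificity, but your blank knockout covers that.

The subtler issue is counting things that crowd, since several can register as one. At hyperexcitable fly synapses, vesicles probably released together get mistaken for a single big one. STIM1-Orai1 spots can likewise grow larger without growing more plentiful, perhaps through merging. Labs' experiences are mixed, so anyone measuring the strength of association should first check count, area and intensity in their controls.

To mislead you, however, merging would have to move a cell between categories. It might turn ten spots into three, but cannot turn some into none, or none into some. Your percentage is the same either way, so run it with the usual counter.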